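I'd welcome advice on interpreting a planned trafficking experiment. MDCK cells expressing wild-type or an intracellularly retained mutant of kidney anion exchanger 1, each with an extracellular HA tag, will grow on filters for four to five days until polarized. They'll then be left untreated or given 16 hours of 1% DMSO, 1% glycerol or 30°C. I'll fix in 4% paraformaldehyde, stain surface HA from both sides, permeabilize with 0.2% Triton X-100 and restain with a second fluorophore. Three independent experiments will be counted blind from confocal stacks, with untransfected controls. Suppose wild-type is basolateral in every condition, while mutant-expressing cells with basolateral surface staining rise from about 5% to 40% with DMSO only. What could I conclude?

My first thought is whether the monolayers stay polarized. One per cent DMSO is about 140 mM, and glycerol is similar, but both enter cells within seconds to minutes, so osmotic stress is brief compared with 16 hours. If the junctional fence failed, mobile protein diffusing at roughly 0.01–0.1 µm²/s would spread over 10 µm within minutes to an hour. I'd then expect apical wild-type staining, which access from both sides would reveal. It stays basolateral, so substantial depolarization is unlikely.

Could antibody be leaking into the fixed cells? That would light up internal mutant rather than outline the basolateral membrane, and confocal stacks should distinguish those patterns. The 5% baseline also suggests little leakage from fixation.

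DMSO might also raise expression, pushing weak surface signals over the detection threshold. That would change the mechanism, but the surface protein would still be real, and the second fluorophore lets me compare cells with similar expression.

I'd conclude that DMSO partially restores basolateral surface expression of the mutant, with about eight times as many cells scoring positive, while glycerol and 30°C give no detectable rescue under these conditions. The 40% counts cells rather than molecules delivered, and transport function remains untested.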